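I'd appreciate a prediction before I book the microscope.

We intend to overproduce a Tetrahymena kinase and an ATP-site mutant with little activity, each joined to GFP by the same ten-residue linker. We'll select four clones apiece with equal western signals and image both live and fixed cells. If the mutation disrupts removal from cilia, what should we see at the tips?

You would expect brighter mutant tips, but you could see them with removal intact. All your comparisons contain the same label, and a label can change what its carrier sticks to without upsetting the usual checks. In proteomics, mass tags can make phosphorylated peptides slip through a capture column while purity and sample ratios stay reassuringly normal.

Your blots are similarly blind, since they average over the cell. The mutant may concentrate locally enough for GFP to retain it, probably through weak self-association, exaggerating or inventing a removal defect.

The tag can therefore produce a pattern in the mutant alone, in every clone, live or fixed. Make a second pair with monomeric mCherry, retaining your promoter, linker and fusion position, and check that its wild type functions. At comparable expression, divide tip intensity by shaft intensity after subtracting background. Genuine accumulation should raise the mutant's ratio under both tags. If it falls to about one with mCherry, report a likely tag artifact.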